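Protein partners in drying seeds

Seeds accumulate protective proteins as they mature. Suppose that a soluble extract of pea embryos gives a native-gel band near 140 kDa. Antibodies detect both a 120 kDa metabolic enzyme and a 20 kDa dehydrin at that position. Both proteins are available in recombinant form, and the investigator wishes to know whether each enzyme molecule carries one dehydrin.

Adding 120 and 20 cannot answer this question, because dehydrins are intrinsically disordered. Such a protein may slow its complex well beyond the expected position, or form oligomers that overlap the free enzyme. Assign the band from measured migration.

1. Run each protein alone at several concentrations on native and SDS gels. Multiple native rungs that become one SDS band point to self-oligomers.
2. Prepare the enzyme–dehydrin complex in the cold, if it forms, and confirm its contents.
3. Load it and both free proteins alongside embryo extract, then probe entire lanes with both antibodies. This comparison matters most.
4. Test binding by co-immunoprecipitation, using knockout and rescued plants with measured expression where available.

If the complex runs higher while free enzyme and a dehydrin rung match the band, draw them separately and label the assignment as inferred. Membrane proteins would additionally need matched detergent and lipid, or standards spiked into extract, before any exclusion.

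Findings vary between laboratories, and disorder supplies no correction factor. Check both effects in your gel system.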